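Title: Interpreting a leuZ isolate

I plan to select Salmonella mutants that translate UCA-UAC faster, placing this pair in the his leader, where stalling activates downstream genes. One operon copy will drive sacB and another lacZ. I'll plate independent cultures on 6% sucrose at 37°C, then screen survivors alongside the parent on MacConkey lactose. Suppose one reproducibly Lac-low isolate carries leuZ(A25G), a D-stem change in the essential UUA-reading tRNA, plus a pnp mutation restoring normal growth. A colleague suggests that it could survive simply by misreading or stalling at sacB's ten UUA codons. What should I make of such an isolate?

Let's draw the two reporters side by side. Faster passage through the leader favours termination and lowers both, whereas trouble confined to sacB would leave the cell Lac-positive. Our isolate is Lac-low, so we need a shared cause. Since lacZ also contains UUA codons, we should still ask whether poor UUA decoding could hit both directly.

Suppose, roughly, that surviving sucrose needs a tenfold fall in SacB. Across ten UUA codons, that requires about 20% failure at each, since 0.8 to the tenth power is about 0.1. Even a high error rate of 1% would leave 90% of chains untouched. UUA makes up roughly 1% or a little more of Salmonella codons, so an ordinary protein has about four. At 20% failure, we would lose around 60% of that protein, and likewise across much of the proteome. That is hard to reconcile with normal growth.

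What about pausing? SacB takes roughly 30 seconds to translate, and an extra second per UUA adds ten. Output barely changes unless ribosomes queue, abort or expose the message to termination or decay, and pauses that severe would also affect essential genes. The need for pnp suggests that the tRNA change has a cost, but restored growth suggests that UUA decoding is now adequate. Loss of PNPase activity might stabilise the altered tRNA, and could have its own effects on reporter RNA.

We should therefore keep this isolate as a credible candidate for increased attenuation at the his leader, with your colleague's explanation unlikely. To establish faster UCA-UAC translation specifically, we should compare parent, pnp-only and reconstructed double-mutant strains by β-galactosidase assay, using the UCA-UAC leader, a different stalling pair and an attenuator deletion. A reduction confined to UCA-UAC and dependent on leuZ would support that reading, since all three constructs share lacZ's UUA codons.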